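An immunologist would naturally assume that the brightest cells in a LysM-EGFP reporter mouse are neutrophils. That works in healthy animals. In established Listeria infection of the spleen, however, monocytes are about equally bright, and the old threshold confuses the two cell types.

Worm geneticists similarly trust the pgp-12 promoter to act only in the excretory cell. In embryos it is active elsewhere too, so that cell may get credit for other tissues' work. Both labels are being trusted beyond the conditions in which they discriminate.

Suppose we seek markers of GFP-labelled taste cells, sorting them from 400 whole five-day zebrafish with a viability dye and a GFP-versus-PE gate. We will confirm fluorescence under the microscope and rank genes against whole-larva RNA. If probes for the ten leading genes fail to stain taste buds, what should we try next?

Here too brightness alone decides identity, so anything comparably bright joins the sample. Digestive cells might overlap in signal, as monocytes do, though through autofluorescence, or they might weakly use the promoter, as in the worm. The probes could then be sound but aimed at another organ's genes.

Abundant pancreas-only transcripts can rank above genuine markers and stress genes, even after gating and visual inspection. Co-sorting is the probable cause, so proceed as follows.

1. Annotate the leaders by tissue. Flag pancreatic enzymes and genes that track them across replicates.
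2. Run reporter-negative siblings through the gate and image transgenic viscera, which should help distinguish the two routes.
3. If enzymes are enriched, remove the viscera before any further sort.
4. Locate known taste-cell markers, even beyond rank 100, and test candidates down to that depth by in situ hybridization.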